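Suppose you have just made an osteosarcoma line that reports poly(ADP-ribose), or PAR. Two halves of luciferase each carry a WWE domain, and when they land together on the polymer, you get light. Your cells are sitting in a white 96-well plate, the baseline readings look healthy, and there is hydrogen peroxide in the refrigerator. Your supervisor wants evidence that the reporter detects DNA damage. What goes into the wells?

Add 25 to 50 micromolar peroxide for thirty minutes. That is about a tenth of what you would use for a blot. This reporter starts responding near 12.5 micromolar, but past about 50, extra peroxide dims it. Use several hundred and it can look dead while PAR is still there. The turning point may shift in your cells, so check a dilution series. Alongside, treat cells carrying the R163A WWE mutant, which cannot bind PAR. If only the sensor brightens relative to its vehicle wells, you have PAR. If both dim, you are disturbing the readout, so dose lower.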